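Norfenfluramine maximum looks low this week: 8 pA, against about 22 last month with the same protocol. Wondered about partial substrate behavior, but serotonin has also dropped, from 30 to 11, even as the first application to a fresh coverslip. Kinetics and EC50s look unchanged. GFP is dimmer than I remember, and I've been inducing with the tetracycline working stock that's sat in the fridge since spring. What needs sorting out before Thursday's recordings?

Replace the tetracycline and induce fresh cells. Norfenfluramine gave 73% of the serotonin response both last month (22/30) and this week (8/11), so its relative efficacy hasn't changed. Smaller currents with normal kinetics and dimmer GFP point to fewer transporters, and tetracycline degrades in solution over months in the fridge.

1. Make a new stock today from powder, for example 1 mg/mL tetracycline hydrochloride in water. Filter it and freeze single-use aliquots at −20 °C, protected from light. Doxycycline also works and is more stable in medium, but I'd stay with tetracycline partway through a dataset.
2. Induce at your usual dose and interval, typically 1 µg/mL for 24 to 48 hours, which means Tuesday or Wednesday morning.
3. Set up sister wells with old stock, new stock and no inducer, and image GFP at identical exposure before recording. Brighter cells with the new stock settle it.
4. Thaw an early-passage vial now as insurance. If fresh inducer doesn't restore GFP, the next suspect is loss of expression with passage, so check the passage number and selection antibiotics. Those cells probably won't be ready until next week.
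5. On Thursday, test saturating serotonin on two or three cells first, and go ahead if you're back around 25 to 30 pA. If GFP is bright but currents stay small, remake the internal and bath solutions. If expression is still patchy, picking the brightest cells may save the day.

Keep this week's recordings, flagged as low expression. The normalized responses and EC50s are usable where the signal is comfortably above noise, but don't pool raw amplitudes with last month's. The consistent 73% could still reflect partial substrate behavior, though current amplitude alone won't establish that, so keep bracketing norfenfluramine with serotonin in each cell and follow up with a release assay if you want to make the claim. In that case, also compare both at external pH 5.5, which limits the entry of lipophilic amines that can lower their own maximum by inhibiting SERT from inside. This may not work everywhere, so check that serotonin's EC50 shifts only modestly and see whether the ratio rises.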